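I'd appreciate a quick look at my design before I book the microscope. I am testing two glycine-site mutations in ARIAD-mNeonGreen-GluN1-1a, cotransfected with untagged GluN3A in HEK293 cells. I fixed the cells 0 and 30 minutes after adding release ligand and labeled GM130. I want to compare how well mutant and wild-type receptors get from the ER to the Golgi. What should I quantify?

Quantify Golgi enrichment as you intended. It misleads when receptors reach the surface without building up in the Golgi, as GluN1/GluN2A can, and then surface staining at 60 minutes is needed. Your partner subunit is GluN3A, and those receptors do gather there by 30 minutes.

For each cell, divide mean mNeonGreen intensity within the GM130 mask by the mean outside it. Compare each mutant's increase from time zero with the wild-type increase across independent transfections. Findings vary among labs, so first make sure your own wild-type ratio climbs.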